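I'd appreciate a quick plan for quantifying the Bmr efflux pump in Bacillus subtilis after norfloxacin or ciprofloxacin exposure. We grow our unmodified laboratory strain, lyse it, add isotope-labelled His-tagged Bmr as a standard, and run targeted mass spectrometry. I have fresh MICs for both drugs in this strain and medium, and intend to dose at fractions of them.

Dosing from wild-type MICs can mislead when the treated cells depend on a tagged resistance protein, because the tag may weaken protection differently for each drug. Your tagged protein enters only after lysis, so it cannot affect susceptibility, and your MICs apply directly.

Proceed as you intended. Grow replicate cultures with no drug and with several fractions of each drug's MIC, recording growth. Harvest at matched times, add equal standard to equal total protein, and compare the light-to-heavy peptide ratios with those of the untreated cultures.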